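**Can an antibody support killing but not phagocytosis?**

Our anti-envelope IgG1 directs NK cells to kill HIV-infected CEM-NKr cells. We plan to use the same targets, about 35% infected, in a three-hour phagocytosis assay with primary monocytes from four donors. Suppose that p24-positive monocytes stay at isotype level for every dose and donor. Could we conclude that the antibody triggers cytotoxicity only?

**Best answer**

Using one target makes the assays look matched, but they make different physical demands on it. One needs the cells to meet, and the other needs one cell to end up inside the other. If the target cannot be enclosed, the second assay reads negative for any antibody, and does so very reproducibly.

CEM-NKr cells outsize monocytes, which is probably why they can give no measurable phagocytosis despite good infection and antibody coating. Four donors agreeing wouldn't exclude this. You could end up attributing a selective function to the antibody when the selectivity came from the target.

You could say only that you detected no uptake of that line. Some labs fare better with it than others, so make a direct comparison with primary CD4+ T cells, which are smaller and should be your default. Use activated cells three to four days after infection, with 10–40% p24-positive. For each target, mix 30,000 coated cells with 90,000 monocytes, and include both an irrelevant isotype and an antibody known to promote phagocytosis. If your IgG1 works on primary cells, the negative belonged to the line. If it binds them but stays flat while the positive control works, you have evidence of poor phagocytic activity under those conditions.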